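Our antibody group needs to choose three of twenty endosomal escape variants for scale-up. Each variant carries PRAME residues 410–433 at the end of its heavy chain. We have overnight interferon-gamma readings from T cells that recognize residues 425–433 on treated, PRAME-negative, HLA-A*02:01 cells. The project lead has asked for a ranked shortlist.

1. Postpone ranking. Fusions terminating at the epitope can load MHC-I externally, making poor escapers look good.
2. Append 13–16 native PRAME residues, so presentation requires cytosolic cleavage. Avoid tails under seven, which may go unprocessed.
3. Compare several lengths on one escape-competent carrier, because this guidance rests on one epitope. Keep the strongest that signals after 18 hours at 37 °C but not after 3 hours at 4 °C, when uptake is stopped.
4. Rebuild and rank all variants with that tail, including an escape-deficient control to confirm that scores require escape.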